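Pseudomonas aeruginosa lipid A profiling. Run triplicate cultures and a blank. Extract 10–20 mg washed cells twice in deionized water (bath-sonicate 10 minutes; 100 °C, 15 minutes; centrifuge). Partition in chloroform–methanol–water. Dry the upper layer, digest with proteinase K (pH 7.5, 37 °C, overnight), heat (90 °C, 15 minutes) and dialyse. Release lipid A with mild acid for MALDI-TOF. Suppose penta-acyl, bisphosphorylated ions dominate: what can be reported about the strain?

Hot water releases lipopolysaccharide, which stays in the aqueous methanol layer while phospholipids enter the chloroform. Digestion and dialysis remove protein and small solutes, and mild acid cleaves the labile Kdo linkage to free lipid A.

Could the heating have turned a hexa-acyl molecule into a penta-acyl one? That would require removing an ester-linked chain from most of the molecules. These esters are vulnerable to alkali, but roughly 45 minutes of heating near neutrality, followed by ordinary mild acid hydrolysis, should remove only a small fraction. Retention of both phosphates also argues against harsh treatment, since the anomeric phosphate is acid-labile. Moreover, P. aeruginosa normally makes penta-acyl lipid A by removing the 3-position chain with PagL, giving negative ions near m/z 1446, or 1462 with an additional hydroxyl group.

With agreement among the three cultures and a clean blank, report that the strain's lipid A is predominantly penta-acylated and bisphosphorylated under these growth conditions, as is typical of laboratory-grown P. aeruginosa.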